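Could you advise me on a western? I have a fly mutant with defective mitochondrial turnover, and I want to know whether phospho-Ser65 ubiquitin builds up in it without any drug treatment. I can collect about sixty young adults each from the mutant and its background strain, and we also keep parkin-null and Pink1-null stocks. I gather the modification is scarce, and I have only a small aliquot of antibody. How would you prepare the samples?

Most people would concentrate a scarce mitochondrial signal by spinning out debris and collecting a 10,000 × g pellet. In parkin nulls, that pellet can look nearly normal although the animals are rich in phospho-ubiquitin. The modification sits on swollen, broken mitochondria, which may leave with the debris or shatter into pieces too small to pellet. Neither route is proven, and your mutant may differ, but start with a preparation that avoids both.

Bead-beat 5–20 intact flies in 180 µL of cold RIPA containing protease and phosphatase inhibitors, then ice them for 10 minutes. Detergent must reach the membranes before you throw anything away. Clear twice at 21,000 × g, for 5 and then 10 minutes, load 30 µg, and quantify against a total-protein stain. Match ages throughout, and run your parkin and Pink1 nulls as positive and negative controls respectively.

Should you want fractions later, compare each one, waste included, with total lysate from each genotype. Trust the mitochondrial pellet only if the genotype difference survives in it.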